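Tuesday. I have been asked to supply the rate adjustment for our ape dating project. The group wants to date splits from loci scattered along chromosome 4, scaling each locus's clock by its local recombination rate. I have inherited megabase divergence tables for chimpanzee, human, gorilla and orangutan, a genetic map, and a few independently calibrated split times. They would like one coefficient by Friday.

I need the sign right before I worry about the size. One fit through all windows would probably assign faster clocks to high-recombination loci. But the tips recombine heavily, and a divergence excess of just a few percent there can outweigh an opposite trend inside. I could end up speeding up interior clocks that ought to be slowed, making those loci date too young.

So I will get Cov(divergence, recombination) for each calibrated pair, once with everything and once with the central 50%, then regress on split time. Ancestral diversity mainly sets the intercept, provided ancestral population sizes were similar. Half the slope estimates the covariance of substitution rate with recombination. Dividing that by the variance of recombination in the same windows gives my coefficient.

If the central values are negative and keep dropping, the group gets separate treatment for interior and terminal loci. More efficient purifying selection would be a plausible, unproven explanation. Evidence for this reversal is mixed, so I will shift the boundaries and try another chromosome before sending anything.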